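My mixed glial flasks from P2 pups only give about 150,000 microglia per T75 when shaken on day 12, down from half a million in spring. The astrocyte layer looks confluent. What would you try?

My first bet is that the microglia are short of growth factor, most often because the serum lot has changed. Astrocytes can reach confluence in serum that supports microglia poorly. Try adding 10 ng/ml mouse M-CSF from about day 5, or 10 to 20% L929-conditioned medium, and shake on day 14. GM-CSF at 5 ng/ml also boosts yield, but changes the phenotype more.

On the next prep, split one cell suspension between your current serum, another lot (ideally spring's), and current serum plus M-CSF. If the other lot restores the yield, reserve it. Change the medium fully after a day or two to clear debris, but use half changes once confluent and leave the last three or four days undisturbed, since the astrocytes supply their own M-CSF.

The next possibility is a poorer starting prep, perhaps from new trypsin, harsher trituration or a slower dissection. Confluence arriving later than about day 7 is the clue, because microglia mostly expand afterwards. Seed two to three mouse brains per T75, keep the tissue cold, and use fresh enzyme with DNase.

You may also be leaving cells behind, and looking before and after shaking is the quickest check. Few round, bright cells on top beforehand means a growth problem. Plenty remaining afterwards means poor release, so try 180 to 200 rpm for two hours at 37°C, followed by several firm taps. If they detach but the count is still low, collect into cold polypropylene tubes and spin at 300 g for ten minutes, as they stick readily to warm plastic.

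If none of this helps, test for mycoplasma and check the incubator's CO2 independently. When you need cells urgently, CD11b beads or mild trypsinisation will recover the microglia within and beneath the astrocytes.

Keep your current flasks, too. Refeed with half fresh medium and half their own spun supernatant, plus M-CSF, and you should get another harvest in about a week.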